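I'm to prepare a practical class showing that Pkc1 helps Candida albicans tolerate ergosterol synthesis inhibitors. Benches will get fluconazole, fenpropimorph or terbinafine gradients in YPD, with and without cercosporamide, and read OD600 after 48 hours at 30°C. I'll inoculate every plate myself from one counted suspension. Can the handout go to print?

Uneven student inocula would be the usual worry, but my single suspension takes care of that.

What bothers me is that one probe is expected to work beside three different drugs. A compound added to block a protein can also weaken its companion, and drugs that share a pathway needn't share that vulnerability.

Cercosporamide does enhance fluconazole and fenpropimorph. With terbinafine it can show nothing, and reportedly even protects hypersensitive mutants, perhaps through inactivation, though that's unproven. My terbinafine benches could conclude that Pkc1 is irrelevant to their drug, when the genetics says otherwise.

So those benches get staurosporine. I'll titrate it alone in twofold steps from about 5 to 1,000 ng/mL and take the highest dose leaving roughly 90% growth, with 37.5 ng/mL as a guide. Before printing, I'll rehearse each pairing separately, watching for wells where the inhibitor improves growth at an inhibitory antifungal dose. The handout will explain that staurosporine hits many kinases, but is the inhibitor to use with terbinafine.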